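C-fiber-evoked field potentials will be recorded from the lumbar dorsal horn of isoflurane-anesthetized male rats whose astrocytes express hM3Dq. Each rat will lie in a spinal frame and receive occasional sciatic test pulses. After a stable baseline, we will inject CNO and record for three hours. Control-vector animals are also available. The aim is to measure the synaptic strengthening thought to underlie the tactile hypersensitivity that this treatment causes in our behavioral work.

The direction of this synaptic change appears to depend on Aβ input during the first minutes of astrocyte activation. A moving rat supplies that input, whereas a rat in a frame receives little. CNO alone should therefore produce lasting depression in most preparations, which would misrepresent what happens in our behaving animals.

The primary group will receive CNO paired with sciatic stimulation at 50 Hz, using 0.1 ms pulses for five minutes. We will establish in each preparation an intensity that recruits only Aβ fibers. Comparison groups will receive CNO alone or stimulation alone, and control-vector rats will receive CNO with and without stimulation. Anesthesia will be uniform, and incidental touch will be minimized.

For each rat, we will calculate percentage change as 100 × (response − baseline)/baseline. We will subtract the matching control-vector mean from each hM3Dq mean and compare the paired and unpaired conditions.

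We expect potentiation with pairing and depression without it. Stimulation alone must leave responses unchanged. Depression will not be taken as evidence of analgesia, and conclusions will be limited to males.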